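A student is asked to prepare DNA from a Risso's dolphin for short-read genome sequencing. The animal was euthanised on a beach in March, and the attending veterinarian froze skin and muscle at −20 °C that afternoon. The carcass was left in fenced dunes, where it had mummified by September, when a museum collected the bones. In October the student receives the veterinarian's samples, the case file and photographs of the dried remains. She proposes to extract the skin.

**Question 1. Under what circumstances can skin be a misleading choice?**

Skin can mislead when it is cut from a carcass that has already mummified. It often still gives the most and purest DNA, but the fragments may be short, probably because of prolonged sunlight and weathering. A concentration reading will not expose that damage. When length matters in such a case, it makes sense to collect a generous amount of deep muscle and freeze it without ethanol.

**Question 2. Does that concern apply to the student's material?**

It does not. What counts is the state of the animal when the tissue was removed. Her samples went into a freezer on the day of death, so the months that the carcass spent in the dunes had no effect on them. They are stage 1 samples, from an animal that had just died, and skin at that stage generally performs well. Choosing muscle would probably cost her yield with no expected benefit. Her proposal is sound.

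**Question 3. How should she proceed from freezer to submission?**

First, she should match the tube label to the veterinarian's record and log the sampling date and stage. She should then cut off the amount of skin that her kit specifies, remove any blubber, and return the remainder to the freezer alongside the spare muscle.

Next, she should mince the piece, digest it overnight and complete the extraction. She should measure concentration and then assess purity by absorbance, treating the ratios as unreliable below about 20 ng/µL.

She should also examine fragment size on an agarose gel or by automated electrophoresis. Reports on tissue performance are mixed, and this routine check shows how her own sample has fared. Finally, she should compare quantity, purity and integrity with the provider's separate limits and send the skin DNA once each is satisfied.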